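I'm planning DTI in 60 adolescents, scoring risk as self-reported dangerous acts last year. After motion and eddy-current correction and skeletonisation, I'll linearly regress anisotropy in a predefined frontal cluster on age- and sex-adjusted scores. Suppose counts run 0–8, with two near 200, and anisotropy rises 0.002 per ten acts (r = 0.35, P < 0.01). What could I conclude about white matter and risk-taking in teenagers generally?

You could conclude almost nothing about teenagers generally. The result would mainly tell you that two participants who reported about 200 acts have higher frontal anisotropy, on average, than the other 58.

Extreme scores matter when they supply much of the predictor's variation, because a point's leverage grows with its squared distance from the mean. If the other 58 average about three acts with a standard deviation of two or so, they contribute roughly 300 to the sum of squares. The gap between them and the two extreme participants contributes roughly 75,000, which is over 99% of the total. Adjusting for age and sex will not close that gap, so the line essentially joins the main group's mean to the mean of two people.

Your slope puts that pair about 0.04 higher in anisotropy, or roughly two standard deviations given your correlation. Across the 0–8 range where nearly everyone lies, it predicts a difference of only 0.0016. The true relationship in that range could be positive, flat or negative, and the fitted slope would barely move. The small P value does not help, because anything unusual about those two, such as substance use or a scan artefact, could produce it. Their counts might also reflect exaggeration or a different understanding of the question.

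Since you are still planning, specify a rank-based analysis or a few ordered frequency categories now, with age, sex and motion as covariates. Plot the data, check the extreme participants' answers and scans, and report estimates with and without them. A positive association among the other 58 would support a link with ordinary risk-taking, though not its causal direction. If very frequent risk-takers are your real interest, you will need to recruit many more than two.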